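A hasty reader of zebrafish sequencing traces might discard a perfectly good Cas9 guide. When its target is an injected plasmid, whole-embryo DNA shows little editing, probably because copies left in the cytoplasm go uncut and outnumber edited ones. Isolating nuclei exposes the activity. Any assay can understate an effect if it also counts material that the treatment leaves alone.

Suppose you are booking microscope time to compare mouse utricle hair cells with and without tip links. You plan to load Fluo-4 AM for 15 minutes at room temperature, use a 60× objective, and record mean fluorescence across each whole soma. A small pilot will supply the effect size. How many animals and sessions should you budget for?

That pilot would total the light from every compartment, and a constant contribution reduces the proportional change. Dye inside organelles could act like the uncut plasmid. You might then overestimate the animals needed, or abandon a workable project. Halving a difference at the same scatter roughly quadruples the required sample.

In chick cochlear hair cells, the upper soma holds apparently trapped dye that stays bright after tip-link breakage despite brief room-temperature loading, while the lower half dims by about half. For mouse utricle this is only a suspicion, so use your first session to plot bundle-to-base intensity in both groups. If apical puncta persist, measure the lower half, clear of them, with one rule throughout. Calculate your animal numbers from that region's effect and its variation between animals.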